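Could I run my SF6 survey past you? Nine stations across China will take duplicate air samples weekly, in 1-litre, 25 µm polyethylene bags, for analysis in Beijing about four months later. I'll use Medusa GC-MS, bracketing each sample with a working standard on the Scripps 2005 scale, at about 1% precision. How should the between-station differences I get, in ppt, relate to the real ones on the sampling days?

My first thought is that SF6 is inert and won't react in four months, but thin polyethylene lets gases through. I need to compare that exchange time with the storage time.

A litre bag has roughly 600 cm² of wall. Taking a rough SF6 permeability of 0.1 to 0.3 barrer for low-density polyethylene, a 25 µm film exchanges the equivalent of about 15 to 50 ml a day. That gives a time constant of three to nine weeks, against seventeen weeks of storage. Preserving 90% of a difference would need a time constant of about three years, far beyond my uncertainty.

Each bag will therefore drift towards the air around it, leaving roughly 15% or less of its original difference. A real 1 ppt contrast becomes about 0.15 ppt at best, against a precision near 0.1 ppt on a background of around 11 ppt. Duplicates will drift together and agree, and the bracketing standard never experiences the storage.

I expect your between-station differences to be largely erased, with readings mostly reflecting the storage air, probably Beijing's. Any remaining contrasts could reflect storage history, so I wouldn't try to correct them. I'd switch to leak-tested stainless steel canisters or well-sealed glass flasks, and confirm stability by storing known mixtures for four months.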